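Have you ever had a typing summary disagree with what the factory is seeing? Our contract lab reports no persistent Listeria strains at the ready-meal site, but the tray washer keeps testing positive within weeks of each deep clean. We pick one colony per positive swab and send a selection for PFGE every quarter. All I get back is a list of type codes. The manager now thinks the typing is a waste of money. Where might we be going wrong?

Typing can easily miss persistence with that sampling, and I'd treat the washer as a harbourage meanwhile.

1. Ask whether the lab compares patterns across quarters, how it defines persistent, and whether codes stay consistent. Request gel images and a dendrogram with dates and locations.
2. Check how many washer isolates were actually typed. Send all you have stored for comparison together. Some L. innocua clones cut with AscI but never ApaI, so requiring both patterns can hide a resident. Have any such isolates compared by AscI, recording repeated ApaI failure as part of their type.
3. Keep three to five colonies per positive, because one can miss a resident strain in a mixture.
4. Swab the dismantled washer after cleaning and during production, plus its drain and incoming trays.

A recurring pattern suggests a niche, which sequencing can help confirm. Changing patterns suggest reintroduction, perhaps on trays. That tells your manager whether to spend on the machine or upstream.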